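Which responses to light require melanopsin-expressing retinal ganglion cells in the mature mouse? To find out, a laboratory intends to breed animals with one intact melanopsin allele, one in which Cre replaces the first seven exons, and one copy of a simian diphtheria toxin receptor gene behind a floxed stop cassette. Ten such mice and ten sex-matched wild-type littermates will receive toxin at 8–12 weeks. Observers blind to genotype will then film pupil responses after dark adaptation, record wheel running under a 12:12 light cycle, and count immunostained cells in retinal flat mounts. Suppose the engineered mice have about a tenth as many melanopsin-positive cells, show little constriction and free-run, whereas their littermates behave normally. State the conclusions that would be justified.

Toxin, injection and handling are shared with the normally behaving littermates, so none alone explains the deficits. The engineered alleles are not shared, and might impair the cells before injection. However, one melanopsin copy supports normal entrainment, and even mice lacking both copies entrain and constrict their pupils through rod and cone input. Cre and the receptor are generally well tolerated without toxin. To explain these results, they would have to destroy or disable most of the population unaided, which is unlikely. Pre-injection recordings would confirm the timing directly.

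Reduced melanopsin could also make surviving cells stain faintly, exaggerating the apparent loss. That might shift the count somewhat, but is unlikely to produce a tenfold fall and cannot explain free-running.

The justified conclusion is that melanopsin-expressing ganglion cells are required in the mature mouse for normal pupil constriction and circadian photoentrainment. Rods and cones cannot sustain these responses through the remaining ganglion cells, which implies that their signals pass largely through the ablated population. Free-running shows that the clock still works but has lost effective light input. The results do not show that the melanopsin pigment itself is required, and they leave image-forming vision untested.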